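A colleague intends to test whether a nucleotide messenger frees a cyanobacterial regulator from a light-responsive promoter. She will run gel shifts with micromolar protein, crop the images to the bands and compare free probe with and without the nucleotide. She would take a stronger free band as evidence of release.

The plan should establish where the extra probe comes from. Csa3, an archaeal regulator, precipitates with DNA, and its ligand boosts free probe without visibly depleting the complex. Her protein may differ, but checking costs little. She should add unrelated DNA at equal input, keep the wells in view, and divide free, complex, well and smear signals by the DNA-only total. Specific binding, clear wells, conserved signal and matching loss of complex would justify her conclusion. Otherwise, she should test solubility and, if precipitate forms, let affinity in cleared solution decide.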